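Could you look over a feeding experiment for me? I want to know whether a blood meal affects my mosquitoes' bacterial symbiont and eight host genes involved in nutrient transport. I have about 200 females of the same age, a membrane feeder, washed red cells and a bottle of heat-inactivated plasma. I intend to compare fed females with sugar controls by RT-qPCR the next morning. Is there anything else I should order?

Yes, order unheated plasma and make both a heated and an unheated meal from it. Your present bottle would differ from the new one in batch as well as treatment.

Heating is a treatment in its own right. Six hours after Aedes albopictus feed on a meal with unheated human plasma, their native Wolbachia transcripts exceed sugar-fed levels, but that rise is missing with heated plasma. Hundreds of host genes differ too. Loss of complement may be responsible. I can't predict what your system will do by morning, but a flat result from your current design would not show that blood has no effect.

Hold half the new plasma at 56°C for 30 minutes. Combine 500 μL of each half with 500 μL of the same red cells, and divide your females among these meals and sugar. Take about four pools of five abdomens per group, normalize to a host reference, and test heated against unheated directly. Unless the confidence intervals rule out differences you would care about, keep all three groups and report each meal separately.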